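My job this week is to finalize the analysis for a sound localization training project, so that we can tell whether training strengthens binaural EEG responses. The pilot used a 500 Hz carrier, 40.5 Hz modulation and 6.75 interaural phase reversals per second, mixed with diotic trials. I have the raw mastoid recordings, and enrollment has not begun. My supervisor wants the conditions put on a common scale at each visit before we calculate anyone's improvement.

Most people would start by rescaling each condition until the 40.5 Hz peaks matched. That treats any mismatch as a recording difference, but the reversal response contributes its sixth harmonic at that very frequency. I should expect a slightly higher peak with reversals, despite the dip that a solitary phase change can cause. If training strengthens the harmonic too, rescaling could erase some real improvement.

My main recommendation is therefore to run the project at 81 Hz, with the reversal rate unchanged. The twelfth harmonic should be negligible, so a mismatch there says more about recording quality. Our diotic trials also need equally large phase jumps, shared by both ears.

Nobody has directly established that the harmonic causes the increase, so I want to see our own spectra. I will epoch on complete switching cycles, average the complex values, and inspect 33.75 and 47.25 Hz. My yardstick for those peaks is the gap between conditions at 40.5 Hz. If they are comparable, I will leave the pilot unscaled and assess it by nonharmonic noise and rejected epochs. Then I will repeat the inspection around 81 Hz before enrollment.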